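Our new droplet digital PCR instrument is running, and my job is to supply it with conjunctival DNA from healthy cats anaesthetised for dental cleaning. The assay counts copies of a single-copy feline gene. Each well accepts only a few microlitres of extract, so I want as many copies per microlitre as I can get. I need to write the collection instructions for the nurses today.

Collect with a small flocked swab: that will be my first instruction. A cervical brush looks as though it would scrape off more, yet on healthy feline conjunctiva the soft swab should deliver about fivefold more host DNA, even under anaesthesia. Better fit and cell release probably outweigh abrasiveness. Counting droplets changes none of this, since the instrument only counts what reaches the extract. Few device models have been checked, so I will try both on opposite eyes, assigned at random, and examine each cat's ratio of copies per microlitre.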